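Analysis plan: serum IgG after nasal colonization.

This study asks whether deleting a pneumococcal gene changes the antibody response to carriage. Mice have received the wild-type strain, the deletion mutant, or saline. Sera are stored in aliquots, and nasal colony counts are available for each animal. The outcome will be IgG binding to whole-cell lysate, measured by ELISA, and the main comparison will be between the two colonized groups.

We will accept no finding of an unchanged response until sera have been tested on both biofilm and planktonic lysates. Pneumococci form biofilms during carriage, and the customary broth preparation can miss enough of the induced reactivity to mask a group difference.

1. We will qualify the coating strain by staining washed, dried 24-hour cultures with 0.1% crystal violet, rinsing, dissolving the dye in acidified ethanol, and reading at 595 nm. Wild-type lysates will serve for all groups. If the wild type forms little biofilm, we will add a strong former.
2. We will dilute a culture 1:100 in Todd-Hewitt broth with 0.5% yeast extract and leave it undisturbed in a 100 mm polystyrene dish for 24 hours at 37°C in 5% CO₂. After removing the medium and washing gently twice with PBS, we will collect the attached cells in 1 mL PBS and pellet them.
3. We will harvest parallel planktonic cells at an optical density of 0.3–0.5.
4. Both pellets will be lysed until clear at 37°C in Tris-buffered saline containing 1% Triton X-100 plus deoxycholate and SDS.
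5. After BCA measurement and a stained gel to verify loading, each lysate will be coated at 2 µg/mL in PBS overnight at 4°C, with low, equal detergent.
6. All sera will be titrated around 1:1,000 on both coatings and compared at an unsaturated dilution. Saline controls must stay low on each.

We will report both background-corrected signals and each animal's biofilm-to-planktonic ratio, flagging ratios with denominators near zero. Colony counts will help identify unequal exposure, and an unencapsulated derivative will be used to assess capsule's contribution.

Support for this approach is limited, and the preparations also differ in culture age. We will therefore measure the gap directly and apply no assumed correction factor.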